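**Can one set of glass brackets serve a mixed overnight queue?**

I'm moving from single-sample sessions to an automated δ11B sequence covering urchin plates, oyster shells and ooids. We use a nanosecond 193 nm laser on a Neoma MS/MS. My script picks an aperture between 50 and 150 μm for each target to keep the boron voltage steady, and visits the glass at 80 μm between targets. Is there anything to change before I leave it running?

**Best answer:** Change the script so that the glass always gets the same aperture as the target it brackets. Steady voltage does not guarantee steady bias. Your targets above 80 μm are liable to read heavy, which surprises people used to the light values that plasma loading produces on older machines. Those below 80 μm will probably just be less precise than they could be.

The simplest fix is one aperture for the night, chosen to give the weakest target about 40 mV of 11B on 10^11 Ω amplifiers. Otherwise, split the queue into blocks, each with its own glass brackets within 10 μm of the sample diameter. Use the same fluence, repetition rate and mode for both. Don't substitute a rule that equalises ablated mass, since equal widths suit even material that ablates about twice as quickly as glass.

Put secondary standards with comparable textures and B/Ca in every block, especially those using wide beams, and start with a clean skimmer cone. Their offsets should stay within combined uncertainty and be unrelated to signal. Experience with this effect comes from one instrument, so don't code in anyone else's correction factor.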